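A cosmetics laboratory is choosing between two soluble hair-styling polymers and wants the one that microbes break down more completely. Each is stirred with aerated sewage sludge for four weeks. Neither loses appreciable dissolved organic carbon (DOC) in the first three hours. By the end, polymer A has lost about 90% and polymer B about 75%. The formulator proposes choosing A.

**Do these figures establish the ranking?**

No. Breakdown products may bind to sludge long after three hours, and DOC loss counts that as degradation.

**What should be measured?**

Measure each polymer's oxygen uptake and DOC in the same sealed, CO₂-trapped bottles over 28 days, using 100–500 mg/L sludge solids at 2.5–4 mg per mg test carbon. Include blanks.

**Which number decides?**

Compare 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose. A value below 60% and far below DOC removal suggests disappearance without mineralization.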